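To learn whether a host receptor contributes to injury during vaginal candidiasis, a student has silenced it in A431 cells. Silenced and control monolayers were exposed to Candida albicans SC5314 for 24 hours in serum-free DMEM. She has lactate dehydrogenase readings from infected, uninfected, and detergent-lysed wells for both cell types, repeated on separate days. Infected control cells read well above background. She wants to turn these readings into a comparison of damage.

An infected well's signal combines spontaneous leakage with fungal injury, while detergent reveals the total releasable enzyme. Subtracting leakage and scaling therefore gives percent damage = 100 × (infected − uninfected)/(lysed − uninfected).

The injury term requires hyphae. It can vanish misleadingly with clinical vaginal isolates, which mostly filament poorly in serum-free DMEM and are better assayed in RPMI-1640. This experiment uses only SC5314, a reference strain that filaments and causes damage in DMEM. The readings stand. Apply the formula with each cell type's own controls and compare across days.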